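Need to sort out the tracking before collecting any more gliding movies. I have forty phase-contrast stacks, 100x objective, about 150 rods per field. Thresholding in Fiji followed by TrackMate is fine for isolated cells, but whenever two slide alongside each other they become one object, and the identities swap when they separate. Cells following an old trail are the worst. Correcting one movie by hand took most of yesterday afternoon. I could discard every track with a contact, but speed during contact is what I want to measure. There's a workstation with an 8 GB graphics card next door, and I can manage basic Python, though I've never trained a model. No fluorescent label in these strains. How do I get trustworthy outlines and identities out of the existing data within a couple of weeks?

I'd replace thresholding with Omnipose's pretrained bact_phase_omni model, which separates touching rods well and usually needs no training. Your 8 GB card should suffice.

1. Spend two days installing it and testing twenty crowded frames, tiling if memory runs out.
2. If merges persist, correct 10 to 20 frames in napari and fine-tune.
3. Load the masks through TrackMate's label image detector. Use the overlap tracker for small displacements, or try the Kalman tracker when cells slide past quickly, checking it at reversals.
4. Count identity swaps per contact against your hand-corrected movie, keeping it out of training.
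5. Batch the rest in week two, reviewing jumps in speed or length changes above 20%.

If swaps remain common, hand-correct a random sample of contacts, since keeping only easy ones biases your speeds.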